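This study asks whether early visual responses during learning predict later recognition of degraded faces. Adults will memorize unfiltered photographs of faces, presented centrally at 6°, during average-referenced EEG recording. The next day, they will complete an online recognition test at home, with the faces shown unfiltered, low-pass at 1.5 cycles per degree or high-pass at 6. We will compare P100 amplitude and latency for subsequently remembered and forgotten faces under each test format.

The conventional first choice is to score the P100 from the mean of O1, Oz and O2, and we will follow it. That choice can fail when the EEG is a response to small, central high-pass faces, which may reverse the polarity at those sites and require measurement at PO7 and PO8 instead. Laboratories have not observed this uniformly. Here, filtered faces appear only in the home test, and every recorded epoch follows an unfiltered photograph. Sorting the epochs by the next day's format cannot give one condition an extra response to fine detail.

The analysis will proceed in six stages.

1. Artifact-free learning trials will be sorted by memory outcome and test format, giving six averages per participant. We will report trial counts and equate them by random subsampling, because noisier averages tend to yield larger peaks.

2. As routine quality control, the analyst will view the six grand averages and their topographies around 100 ms to verify an occipital positivity. The three electrodes will then be pooled.

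3. One interval, provisionally 60 to 140 ms, will apply to all cells. It will be enlarged if any grand-average peak lies close to a limit.

4. The tallest local maximum in each participant's pooled waveform will supply the amplitude and latency for that cell.

5. A rater unaware of the cell labels will log absent peaks and confirm that each selected peak occurs ahead of the N170, identified at P7 and P8 between 130 and 200 ms. An accumulation of values at either limit will trigger rescoring of all cells with a broader interval.

6. Amplitude and latency will enter separate repeated-measures ANOVAs with memory outcome and test format as factors. The interaction will test whether the relation between the P100 and later recognition depends on how the face is eventually shown.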